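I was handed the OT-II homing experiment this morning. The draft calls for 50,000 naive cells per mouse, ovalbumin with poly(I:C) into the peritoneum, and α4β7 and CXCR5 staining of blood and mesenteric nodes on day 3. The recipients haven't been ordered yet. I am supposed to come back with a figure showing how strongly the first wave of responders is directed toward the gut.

My first instinct is that so many precursors will compete, divide less and give me a conservative α4β7 number. That is backwards here. At 50,000 cells, I should already expect a higher day 3 fraction in the node than at 5,000. The doses agree by day 5, so a late check alone would falsely reassure me.

I need mice for 5,000, 50,000 and 200,000 cells on both days, all immunized alike. I'll compare nodes, because early blood from the smallest transfer will be nearly empty of donor cells. Then I'll take high minus low for each marker and day, and use confidence intervals to see whether the α4β7 gap closes.

Could the low-dose cells just leave sooner, or turn follicular instead? I expect neither egress nor CXCR5 to move detectably. Still, I'll weigh the terminal blood and divide each subset's donor count per gram by its node count.

If the blood figure needs 50,000 cells, I'll keep that dose, plot the low-dose nodes alongside, and say that early α4β7 depends on input.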